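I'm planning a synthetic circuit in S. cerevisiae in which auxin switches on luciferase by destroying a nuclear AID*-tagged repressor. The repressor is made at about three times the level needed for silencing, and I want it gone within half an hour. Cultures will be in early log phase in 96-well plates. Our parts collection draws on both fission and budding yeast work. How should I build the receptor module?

Best answer: Your collection mixes parts whose reputations were earned in different organisms. A part's ranking can change when its host does, even when there is a persuasive explanation of why it ought to be better.

The part likely to tempt you is Skp1-TIR1. It improves depletion in fission yeast, and supplying Skp1 on a tether sounds like a way to assemble more ligase. In budding yeast it turns out to be the slower receptor, for reasons nobody has established. Your switch would probably lag, and you might waste weeks redesigning the luciferase promoter.

Use unfused rice TIR1 on a medium-strength promoter. With nuclear reporters, expect clearance in around 20 minutes, against around 120 with the fusion. Plain TIR1 also removes about 30% of the target without auxin, while the fusion leaves it nearly intact, but your threefold excess should cover that. Check that uninduced wells stay as dark as a receptor-free control, then add 1 mM NAA and follow the repressor itself every few minutes to confirm your deadline.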